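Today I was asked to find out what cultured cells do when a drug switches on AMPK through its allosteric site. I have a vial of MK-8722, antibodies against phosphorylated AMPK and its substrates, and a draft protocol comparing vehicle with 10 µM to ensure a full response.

Before ordering plates, I need to reconsider that concentration. It can suppress respiration, letting AMP activate the kinase too, and I would credit the combined response to allostery. Deleting AMPK would abolish both contributions. Instead, I will titrate downward to 0.1 µM under my actual conditions and adopt the smallest dose that phosphorylates ACC and raptor strongly while barely moving Thr172. I expect roughly 1 µM or below, although few cell types support that figure. Wherever phospho-Thr172 climbs, I will suspect stress and test respiration.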